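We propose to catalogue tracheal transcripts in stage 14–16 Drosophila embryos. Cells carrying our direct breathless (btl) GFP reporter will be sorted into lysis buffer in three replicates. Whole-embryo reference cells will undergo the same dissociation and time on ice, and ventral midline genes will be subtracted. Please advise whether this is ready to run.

Dissociation stress is the usual objection, but your reference receives the same handling.

My concern is that a marker proven for viewing a tissue is being asked to purify it. Markers often extend to populations that earlier users had no reason to examine. In mouse skin, a genetic label for upper-layer fibroblasts also marks deep ones when efficiently induced, possibly because weak expression suffices. Your sorter will accept any bright cell, so foreign genes will enter the catalogue as tracheal.

The btl reporter is in fact active in amnioserosa, lateral ectoderm and endoderm, which midline subtraction leaves behind. Expect only about twofold trachealess enrichment. Before proceeding, please try another enhancer or a pair of labels coinciding only in trachea. Image whole embryos at high gain, then pilot several gates with qPCR for trachea, each other labelled tissue and an unlabelled one. Reject any label that enriches another tissue as strongly as trachea.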